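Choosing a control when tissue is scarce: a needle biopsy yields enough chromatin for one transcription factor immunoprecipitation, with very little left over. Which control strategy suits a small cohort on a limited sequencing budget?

I would use a pooled input and keep nearly all of each biopsy for the immunoprecipitation. Set aside 2 to 5 percent of each sheared sample, reverse the crosslinks, purify the DNA and combine equal amounts. A low-input library kit will work from about 1 ng. Sequence the pool at least as deeply as one ChIP, ideally to 30 to 40 million reads for human tissue.

Make one pool per biological group if you can, and keep fixation and shearing consistent, since pooling assumes similar backgrounds. A sparse or uneven input can add weak peaks in MACS2, so call peaks with and without it at a fixed fragment length. If it mainly adds flat, motif-poor peaks, use the no-control calls throughout, discarding those with obvious input pileups.

Other strategies are better in particular cases:

- For tumors, use individual inputs, because amplifications can masquerade as binding. Even 5 million reads each will estimate copy number, alongside the deeper pool for peak calling.
- If some biopsies can spare nothing, build the pool from the others or from similar tissue processed identically.
- If the tissue is still unfixed, consider CUT&RUN, which needs fewer cells and reads, after testing your antibody on practice tissue.

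Skip IgG for the ChIP, since it consumes as much chromatin as the real pulldown and gives sparse, heavily duplicated libraries. Remove ENCODE blacklist regions, and compare groups using ChIP read counts in a common peak set.

Freeze any leftover input separately, so you can check a surprising patient-specific peak by qPCR later.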